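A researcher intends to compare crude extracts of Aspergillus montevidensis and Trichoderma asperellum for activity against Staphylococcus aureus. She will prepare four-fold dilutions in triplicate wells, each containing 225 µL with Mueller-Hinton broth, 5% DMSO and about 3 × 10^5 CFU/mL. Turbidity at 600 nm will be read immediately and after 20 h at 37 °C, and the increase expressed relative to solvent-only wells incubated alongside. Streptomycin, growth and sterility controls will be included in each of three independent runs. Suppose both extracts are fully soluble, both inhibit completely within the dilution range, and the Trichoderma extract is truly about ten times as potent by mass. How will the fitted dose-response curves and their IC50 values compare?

An incubator running a few degrees off could alter growth, but S. aureus grows well around 37 °C, and both extracts share the same conditions as the solvent controls used for normalisation. Any remaining shift should be small beside a tenfold potency difference. Subtracting the initial reading removes extract colour, and four-fold dilutions can resolve the gap, which spans about 1.7 steps.

Both curves will therefore fall sigmoidally from about 100% growth to near zero. The Trichoderma curve will lie about one log unit to the left, with an IC50 roughly one tenth that of the Aspergillus extract.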